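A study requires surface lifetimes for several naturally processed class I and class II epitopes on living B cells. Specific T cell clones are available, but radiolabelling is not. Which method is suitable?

Use a functional chase: stop the supply of new complexes, sample the B cells over time, and use the clones to measure what remains. The cells stay alive during the chase, and lightly fixing each sample preserves that time point.

How you stop supply matters most. For class I, add brefeldin A at about 5 µg/ml and sample at 0, 1, 2, 4, 8 and 12 hours. Check the block by stripping a parallel sample at pH 3.3 for about a minute on ice, then confirming that recognition recovers without the drug but not with it.

Class II complexes often last a day or more, beyond what cells tolerate in brefeldin A, and recycling molecules can still be loaded. For an exogenous antigen, pulse with whole protein for a few hours, wash, and sample at 0, 6, 12, 24, 48 and 72 hours. For an endogenous antigen, switch off a tetracycline-regulated construct. Stored antigen keeps supplying peptide in both cases, so follow its disappearance and fit the later decline. With B-lymphoblastoid lines, you can test for continuing supply by stripping a parallel sample in citrate/phosphate at pH 3.1 for 20 minutes on ice, then neutralising, washing and reculturing it. Returning CD4 recognition means new complexes are still arriving, which inflates the lifetime. Confirm survival and complete stripping for each epitope and line.

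Fix each sample in 0.5 to 1% paraformaldehyde for 10 minutes, quench with glycine and wash thoroughly, since residual fixative kills T cells. Stagger the starts so that all samples finish together, then test equal cell numbers by overnight IFN-gamma ELISA, with untreated and antigen-negative controls.

Include a peptide titration on identically fixed cells for every clone. T cell responses are nonlinear, so convert them to peptide equivalents before fitting a decay curve, and stay below saturation. Correct long chases for cell division, which dilutes complexes, and report the results as apparent half-lives.

If a clone responds poorly to fixed cells, use live targets in a four-hour intracellular cytokine assay with brefeldin A throughout. A synthetic peptide pulse and chase is a simpler cross-check, although those complexes may behave differently from naturally loaded ones. Targeted mass spectrometry with heavy peptide standards gives direct quantities, but needs far more cells.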